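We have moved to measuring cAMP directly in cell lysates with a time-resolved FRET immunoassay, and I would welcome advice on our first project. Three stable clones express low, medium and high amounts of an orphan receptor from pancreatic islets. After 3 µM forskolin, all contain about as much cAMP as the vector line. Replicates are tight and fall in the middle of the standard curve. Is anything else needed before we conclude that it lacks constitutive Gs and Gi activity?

The cAMP in each lysate was made by cyclase responding to forskolin, Gs and Gi together. A receptor that drives both G proteins can therefore leave the total unchanged in all three clones. Being within the standard curve shows that you could measure a difference, but opposing inputs cancel before detection.

1. Establish a forskolin dose-response in the vector line, then assay all clones at zero, submaximal and high concentrations. Try 0, 3 and 50 µM initially.
2. Convert readings to cAMP per cell and calculate clone divided by equally treated vector. An excess at zero that becomes a deficit at high forskolin suggests both pathways. Evidence for such reversals is thin and comes from transcriptional reporters, so the next steps matter.
3. Pretreat with pertussis toxin and repeat at submaximal forskolin. An expression-dependent excess supports previously masked Gs activity.
4. Express the receptor in Gαs/olf knockout and parental cells. A deficit emerging in the knockout supports Gi. Check that forskolin still works adequately there.

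Include established constitutive Gs and Gi receptors throughout, and confirm positives with a G-protein dissociation sensor.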